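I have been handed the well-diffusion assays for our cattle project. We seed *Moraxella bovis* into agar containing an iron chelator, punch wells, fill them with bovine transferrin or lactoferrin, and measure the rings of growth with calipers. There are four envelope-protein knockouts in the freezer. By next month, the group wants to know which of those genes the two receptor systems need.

Most people would add chelator until the background haze vanished and then start measuring rings. That would tell me only that the agar cannot feed the cells. Near a well full of transferrin, a little iron may come loose and enter through other transporters. A knockout with a useless receptor pathway could then make a handsome ring, and I would wrongly cross it off.

So I first need a known receptor-null strain for each protein. I will seed those and the parent separately across a chelator series, with buffer wells as blanks. My usable levels are those where the null makes no ring and the parent makes a strong one. Lactoferrin grips iron more tightly, so it gets its own series.

Then I will run all four knockouts at the bottom and top of each interval, always including the null. If a ring disappears only at the top, I will suspect an indirect contribution and follow up with complementation and double mutants.

I cannot borrow doses from *M. catarrhalis* spot plates. Those rest on one strain and one medium, so my own titration must decide.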